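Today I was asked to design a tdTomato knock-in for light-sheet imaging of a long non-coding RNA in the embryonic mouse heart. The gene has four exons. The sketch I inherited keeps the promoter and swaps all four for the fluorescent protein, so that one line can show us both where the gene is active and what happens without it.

Those goals may compete. A full swap could give a phenotype yet stay dark despite its promoter, perhaps because it removes early regulatory or splicing elements. Hotair has this problem with lacZ, though one locus cannot tell me the odds. I'll keep the full deletion as our null and build an imaging allele that retains exon 1 and intron 1, giving tdTomato its own start codon and Kozak consensus in exon 2. The leftover RNA might function, so I'll compare both lines' phenotypes. I'll trust the fluorescence once it matches wild-type in situ hybridization.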